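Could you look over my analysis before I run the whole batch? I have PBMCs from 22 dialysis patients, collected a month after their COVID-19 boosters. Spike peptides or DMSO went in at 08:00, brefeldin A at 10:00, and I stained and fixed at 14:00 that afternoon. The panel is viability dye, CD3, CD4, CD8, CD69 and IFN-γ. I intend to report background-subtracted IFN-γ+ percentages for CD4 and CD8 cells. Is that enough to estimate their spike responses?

Your cells spent six hours with peptide, and that makes your plan appropriate. In cultures lasting around 24 hours, IFN-γ from specific T cells recruits MAIT, γδ and NK cells into making IFN-γ too. DMSO subtraction misses that contribution, so those lineages then have to be gated out. At eight hours or less, the peptide response comes essentially from conventional T cells. You therefore have no reason to extend the panel or repeat the experiment.

Go ahead as follows:

1. Check that acquisition was stable, and select single, viable CD3+ lymphocytes.
2. Separate CD4 from CD8 cells, drawing the gates generously enough to retain activated cells whose staining has dimmed.
3. Set the IFN-γ boundary using the DMSO well, and apply it unchanged to that patient's peptide well.
4. For each subset, subtract the DMSO percentage from the peptide percentage.

Keep the event counts alongside the results, since patients with few lymphocytes will have less precise estimates. You can report the differences as frequencies of spike-responsive, IFN-γ-producing T cells.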